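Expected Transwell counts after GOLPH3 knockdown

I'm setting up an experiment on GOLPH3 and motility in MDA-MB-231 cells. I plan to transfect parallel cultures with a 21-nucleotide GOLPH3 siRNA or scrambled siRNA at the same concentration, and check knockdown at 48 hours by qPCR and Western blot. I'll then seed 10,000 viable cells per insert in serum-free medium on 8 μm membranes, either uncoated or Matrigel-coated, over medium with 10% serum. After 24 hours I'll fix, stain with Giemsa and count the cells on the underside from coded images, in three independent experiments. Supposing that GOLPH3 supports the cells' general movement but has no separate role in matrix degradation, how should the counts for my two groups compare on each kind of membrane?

A cell in this experiment first meets transfection reagent and short duplex RNA, which can stress it and slow its movement. The scrambled cells receive the same exposure, however, and a 21-nucleotide duplex is generally a weak interferon trigger. To distort the comparison, the stress would have to differ substantially between the two sequences and persist beyond two days. Nothing here suggests that, so it should affect both groups about equally.

By 48 hours the cell is depleted of GOLPH3. It is detached, counted and placed in serum-free medium, where it settles, reattaches and senses serum through the pores. Silencing normally lasts through the 48 to 72 hour window, so it should still be depleted while crossing. Knockdown could also reduce division or survival, but equal viable seeding removes earlier growth differences, and 24 hours begun without serum allows little further divergence. That may add slightly to a difference in counts, but is unlikely to dominate it.

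On an uncoated membrane, the cell must polarise, crawl and squeeze through an 8 μm pore. On Matrigel it must do all of that and also work through the matrix. Intact proteases do not compensate for poor movement, because the cell still has to advance into the space they clear.

The knockdown group should therefore give fewer cells than the scrambled group on both membranes, by roughly the same proportion, with Matrigel counts generally lower for both groups. For illustration, if migration falls to half of control, invasion should also fall to about half. The ratio of coated to uncoated counts should be similar between groups, so the lower Matrigel count would not itself indicate a separate role in matrix degradation.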